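**Trans-Ned 19 shows up in the GFP channel even when the UV laser is not used**

The NAADP antagonist trans-Ned 19 is excited at 351 and 365 nm, so avoiding the UV laser seems enough to keep it out of flow cytometry data. It is not. In mouse CD4+ T cells, trans-Ned 19 adds signal to the GFP channel even when the UV laser is not used.

This matters if you set one GFP gate on vehicle-treated cells and apply it to every sample. When treatment brightens negative cells and the cutoff stays fixed, cells near the cutoff cross it and are counted as positive. You then risk reporting background as reporter induction. Be alert whenever you score a fluorescent reporter in cells treated with a fluorescent compound, even if its listed excitation does not match your lasers.

The likely source is the compound's own fluorescence, although a drug-induced rise in cellular autofluorescence is also possible.

To check your setup, culture cells that lack the GFP reporter with vehicle or your highest dose, handle and acquire them like your samples, and apply the vehicle gate to both. Look for a shift in the treated cells or a larger fraction crossing the gate.

A workable remedy, though not known to outperform a common gate in practice, is to give each dose its own gate. Leave the UV laser and BUV395 channel unused. Load cells that lack the GFP reporter with trans-Ned 19 at every concentration you test, matching the culture and exposure of your reporter cells. Set each cutoff on those negative cells, and apply it only to reporter cells given the same concentration.

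Do not dismiss an increase just because background is present. Under Th17 conditions, partly inhibitory doses of trans-Ned 19 raise the fraction of IL-17A reporter-positive cells even with matched gates.

The interference is known for this compound and cell type on one cytometer model. It may extend to other instruments, cells, reporters and fluorescent compounds, so run the same check there before trusting a shared gate. If treated negative cells match the vehicle control, keep a common gate. If they shift or cross it more often, set a matched gate for every dose.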